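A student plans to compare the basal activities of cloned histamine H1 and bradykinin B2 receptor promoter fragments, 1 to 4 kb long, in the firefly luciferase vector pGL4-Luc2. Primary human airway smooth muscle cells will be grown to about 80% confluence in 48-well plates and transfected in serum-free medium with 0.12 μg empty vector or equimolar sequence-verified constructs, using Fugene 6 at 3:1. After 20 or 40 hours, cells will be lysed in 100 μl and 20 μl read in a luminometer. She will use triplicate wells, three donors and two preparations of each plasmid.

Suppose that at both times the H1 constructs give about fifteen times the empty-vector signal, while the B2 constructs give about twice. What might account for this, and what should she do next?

The most likely explanation is that the H1 fragments are stronger basal promoters in these cells, giving roughly seven to eight times the output of the B2 fragments. She should report that difference and then map the sequences responsible.

The H1 fragments probably contain an efficient core promoter and binding sites for transcription factors that are active in resting airway smooth muscle. The B2 fragments may have a weaker core promoter, contain a repressive element, or depend on a stimulus or an enhancer outside the cloned region. If all lengths behave alike, the main determinants probably lie within the shortest fragment of each series.

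With no co-transfected reference reporter, it is reasonable to ask whether the H1 plasmids simply entered the cells more efficiently. To explain the result, however, delivery would have to favour H1 about sevenfold across triplicate wells, three donors and two preparations of each plasmid. The constructs share a backbone, span the same size range and are supplied in equimolar amounts. Well-to-well variation would not consistently favour one series, and a poor DNA preparation is unlikely to recur only among the B2 constructs. Uneven transfection could blur small differences between neighbouring lengths, but it is not a credible cause of this gap.

Her next step is to calculate activity relative to empty vector for each donor and time, and compare the constructs on a log scale with donors as the independent replicates. She can then make progressive 5′ deletions of the shortest H1 fragment to find where activity falls, and mutate candidate binding sites in that interval. A matching B2 series would help distinguish the explanations for its low output. A rise after a deletion would point to a repressive element, whereas persistently low activity would favour a weak promoter that needs additional input.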